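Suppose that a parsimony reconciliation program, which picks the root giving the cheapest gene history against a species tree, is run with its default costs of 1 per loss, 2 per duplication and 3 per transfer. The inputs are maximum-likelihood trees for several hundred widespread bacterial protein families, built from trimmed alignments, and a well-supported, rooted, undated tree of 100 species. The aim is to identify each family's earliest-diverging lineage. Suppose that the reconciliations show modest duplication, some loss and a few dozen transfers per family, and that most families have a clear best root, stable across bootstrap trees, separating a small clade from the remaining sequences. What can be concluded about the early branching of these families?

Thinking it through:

A root chosen this way is the one that makes the history cheapest, so I need to know whether cheapness tracks age in these families.

Trimming can discard signal, and maximum-likelihood trees contain errors that reconciliation counts as events. Stability across bootstrap trees makes random error an unlikely explanation for the preferred roots, although it cannot expose a bias shared by every replicate. The undated species tree permits some transfers between lineages that never coexisted. That can lower scores, but does not by itself obviously favour small basal clades.

The costs do more than tally events, because they determine which explanation wins. Suppose a small clade acquired its gene by transfer from a distant donor. At its true, nested position it costs 3, plus any loss charged for the replaced copy. Rooting on that clade may let the program recast its odd placement as an ancient split, with one or two losses at 1 each, or with none if the species fit conveniently. Moving the root changes only the nodes along the path between the two positions, so the rest of the history costs much the same. A saving of one or two points can then select the winner.

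With a few dozen transfers per family, there are many such candidates, and most branches in any tree subtend small clades. Duplications, which can anchor a root through paired copies, are comparatively scarce. Transfers also scramble the deep vertical pattern that would penalise a wrong root. The same misplaced clade would recur in each bootstrap tree and earn the same saving, producing just the stability described.

I would conclude that these families have extensive discordance consistent with transfer, but that their earliest-diverging lineages remain unidentified. I think there is a substantial risk that the small basal clades are scoring artefacts, though some may be real. Before calling any ancient, I would require agreement with an independent, branch-length-based rooting and persistence across different transfer costs.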